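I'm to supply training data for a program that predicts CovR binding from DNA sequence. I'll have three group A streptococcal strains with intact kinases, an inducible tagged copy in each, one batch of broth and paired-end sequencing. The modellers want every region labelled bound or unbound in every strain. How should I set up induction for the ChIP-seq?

These labels will attribute to DNA something that also depends on the protein's state. Whenever a modification governs binding, identical amounts of protein can occupy different places.

CovR's phosphorylated share can vary roughly fivefold among strains. Less phosphorylation can weaken promoter binding yet add peaks elsewhere, so any strain could yield false "unbound" labels, and the program would learn spurious sequence rules. Labs disagree on this effect, so I need to test for it.

Matching abundance won't suffice, then. I'll run replicates of every strain at both 50 and 200 ng/ml anhydrotetracycline, and put cold, unboiled extracts from each condition on Phos-tag gels. Beside those fractions I'll tabulate enrichment for individual sites, split into promoter and non-promoter groups, without ranking activity by peak totals. Passing a common threshold at either dose earns "bound". Absences that track phosphorylation go to the modellers as "unresolved".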